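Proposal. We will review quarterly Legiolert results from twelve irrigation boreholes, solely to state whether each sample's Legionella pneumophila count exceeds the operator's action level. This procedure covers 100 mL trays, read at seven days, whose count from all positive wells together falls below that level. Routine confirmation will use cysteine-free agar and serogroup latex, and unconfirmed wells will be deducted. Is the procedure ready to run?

Review. I paused at the deduction, since striking out whatever lacks an expected trait also strikes out genuine but unconventional cases. Certain groundwater L. pneumophila do grow weakly without cysteine while failing both serogroup 1 and 2–14 latex. Where identity or the exact count matters, typical colonies behaving that way are held as presumptive and resolved by mip qPCR or MALDI-MS.

You may well deduct such wells wrongly. To change your answer, however, restoring them would have to lift a count over the action level. These trays are under it with every positive well included, and confirmation can only subtract. The statement will be the same however those isolates are classified. Run the procedure as written, and report the samples as not exceeding the level.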